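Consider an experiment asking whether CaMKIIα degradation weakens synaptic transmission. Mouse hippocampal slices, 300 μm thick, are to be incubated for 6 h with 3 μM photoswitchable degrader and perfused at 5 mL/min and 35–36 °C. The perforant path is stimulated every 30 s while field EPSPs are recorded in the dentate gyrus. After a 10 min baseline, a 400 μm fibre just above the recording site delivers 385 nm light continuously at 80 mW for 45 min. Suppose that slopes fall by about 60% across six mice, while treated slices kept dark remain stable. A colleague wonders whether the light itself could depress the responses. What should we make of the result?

It helps to consider what the tissue under the fibre experiences. After six hours in the compound and ten quiet minutes of baseline, it receives 80 mW from a tip with an area of about 0.0013 cm². That is roughly 60 W/cm² at the tip, without a break for 45 minutes, or 216 J in total. Even if spreading reduces the irradiance severalfold, it remains far above the milliwatts to tens of milliwatts per square centimetre usually sufficient for such photoswitches.

At 385 nm, NADH and flavins absorb and can generate reactive oxygen species. Over the first minutes, the illuminated cells and terminals are likely to accumulate oxidative damage, followed by mitochondrial impairment and failing ion gradients, with no dark interval for recovery. The degrader may add photosensitisation of its own. These are exactly the synapses your electrode samples, and injury on this scale could readily account for a 60% fall.

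Heating adds to the problem. Your perfusion limits the average bath rise to about 0.2 °C, but the illuminated spot could plausibly warm by a degree to several degrees from an already warm 35–36 °C. I would expect photochemical injury to matter more, and perfusion does little to prevent it.

The stable dark slices show only that the unactivated compound and the recording conditions are tolerated. Your colleague's concern is well founded: I would expect substantial depression in illuminated slices without any degrader, so this result cannot be attributed to CaMKIIα loss. Run vehicle slices under identical light, watching the fibre volley, then reduce the exposure to brief, much weaker pulses that leave those controls stable. If depression persists at that dose, accompanies measured CaMKIIα loss and is absent with an illuminated analogue unable to recruit the ligase, you will have good evidence for a degradation effect.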